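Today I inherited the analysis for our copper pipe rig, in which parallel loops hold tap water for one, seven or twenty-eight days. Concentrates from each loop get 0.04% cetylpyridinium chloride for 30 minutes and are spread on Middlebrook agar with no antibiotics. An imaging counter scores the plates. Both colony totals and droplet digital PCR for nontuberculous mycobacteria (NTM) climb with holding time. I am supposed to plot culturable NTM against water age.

The camera counts anything that grows, so my curve depends on the pretreatment being equally selective at every age. I cannot assume that. Older water may carry so many competitors that their survivors take over the agar. Fresh loops could give mostly NTM and old loops less than a tenth, which would distort or even reverse the slope.

The digital PCR trend is tempting reassurance, but it measures DNA in the water, dead cells included. It cannot name a colony. I would learn more about this risk from heterotrophic plate counts, so I will add those and worry if they reach thousands per milliliter.

For every loop and age, I will randomly select at least 10% of the imaged colonies for MALDI-TOF, with bead-beating extraction, a mycobacterial library and a known mycobacterium as control. Unmatched isolates will go for sequencing.

Each plotted point becomes presumptive CFU/L × confirmed NTM ÷ isolates analyzed, using only that sample's isolates. I will show raw counts and isolate numbers too, and mark low points with high PCR as compromised, since overgrowth can conceal NTM.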